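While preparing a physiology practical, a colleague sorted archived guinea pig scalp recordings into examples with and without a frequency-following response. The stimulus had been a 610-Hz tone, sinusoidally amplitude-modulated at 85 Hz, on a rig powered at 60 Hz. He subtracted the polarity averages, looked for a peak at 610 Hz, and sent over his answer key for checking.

The key overlooks the stimulus sidebands at 610 ± 85 Hz. Phase locking there counts even without a carrier peak, and neither coincides with a mains harmonic.

In every recording, he should divide power at 525, 610 and 695 Hz by the average of 20 nearby noise-only bins. Any ratio over 4.54, the cutoff corrected for three tests, indicates a response. Only files failing all three belong under "not detected." Sideband-only responses have modest support in humans, so he should note whether his animals show any.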